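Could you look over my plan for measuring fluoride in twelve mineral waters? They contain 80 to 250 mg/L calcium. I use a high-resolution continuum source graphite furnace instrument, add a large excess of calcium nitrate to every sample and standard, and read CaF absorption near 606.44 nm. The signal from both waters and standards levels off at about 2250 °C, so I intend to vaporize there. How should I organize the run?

In a sufficiently hot furnace, calcium atoms bind fluorine strongly, and whether that helps depends on which molecule you measure. When the target is GaF, calcium is a competitor. That is the probable reason why calcium-rich samples can read about a fifth low at 1600 °C, and why GaF work is best done near 1300 °C.

Your target is CaF, so this reaction supplies your signal. The GaF temperatures do not apply, and cooling to them would sacrifice most of your sensitivity. Go ahead at 2250 °C, as your own optimization indicates.

Keep the calcium addition identical in blanks, standards and waters, and large enough that the waters' own calcium makes little difference. Run reagent blanks first, followed by standards and replicate injections of each water, diluting any that exceed the linear range. Spike a few waters, including the most mineralized, as a routine recovery check. If recovery is satisfactory, read concentrations from the calibration line and multiply by any dilution. Repeat a blank after high samples to check for carryover.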